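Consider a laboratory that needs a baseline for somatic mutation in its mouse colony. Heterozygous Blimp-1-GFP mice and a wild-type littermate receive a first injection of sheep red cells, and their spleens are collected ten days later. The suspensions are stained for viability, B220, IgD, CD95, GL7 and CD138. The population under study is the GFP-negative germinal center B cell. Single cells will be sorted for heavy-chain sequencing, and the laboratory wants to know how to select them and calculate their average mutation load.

The conventional germinal center gate is appropriate here. It becomes inadequate when the aim is to recover mutated cells that express Blimp-1, because germinal center cells appear to lose GL7 as Blimp-1 rises. In that work, one must also collect GL7-low, reporter-bright cells while rejecting GL7-negative, reporter-dim cells, which are mostly germline. This laboratory, however, is studying GFP-negative cells. The bright cells that fall below the GL7 boundary are outside its target population, so nothing is gained by recovering them.

The procedure is as follows.

1. Select live single cells, and gate those that are B220-positive, IgD-low, CD95-positive and GL7-positive.
2. Apply the same gate to the wild-type spleen, and use those cells to set the GFP detection threshold. They provide the appropriate autofluorescence control because they are the same cell type.
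3. Sort reporter-mouse cells below that threshold into individual wells for PCR. Include both light zone and dark zone cells, since the baseline should represent the whole germinal center.
4. Sort some IgD-high follicular B cells from the same spleens. These should be essentially unmutated, so their apparent mutations estimate the background error.
5. Amplify and sequence the heavy-chain variable regions, and align each to its germline gene. Retain in-frame sequences without premature stops, and assess only bases with quality scores of at least 30.
6. Calculate each cell's mutation load as 100 times the number of germline mismatches divided by the number of bases assessed. Average the values for each mouse, and report the follicular background alongside them.

The result describes reporter-negative germinal center cells at this stage of a primary response. It can serve as the mutated reference in later experiments, although mutation alone does not show that any cell recognizes sheep red cells.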